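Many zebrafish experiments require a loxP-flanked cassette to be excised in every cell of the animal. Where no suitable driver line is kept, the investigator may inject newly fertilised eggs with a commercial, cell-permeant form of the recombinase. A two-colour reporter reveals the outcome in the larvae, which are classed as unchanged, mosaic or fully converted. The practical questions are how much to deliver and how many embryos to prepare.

Full conversion depends steeply on the mass of TAT-Cre protein injected, and it becomes the usual outcome only at about 1 ng per zygote. Half as much produces chiefly mosaics, and the 50–100 pg familiar from mRNA work has no visible effect. The accepted guess is that a message yields enzyme continually, whereas a bolus of protein is not renewed. Marked toxicity is expected near 10 ng, so an uncertain operator should favour 2 ng over a cautious reduction.

To obtain the concentration in µg/µL, divide nanograms required by nanolitres injected. A 1 nL injection thus calls for 1 µg/µL, freshly diluted in ultrapure water on ice and placed inside the cell. Because about two thirds of carriers become healthy, fully converted larvae, prepare two carriers for each one required.

Assess larvae at four days against uninjected and mock-injected siblings, accepting those with uniform new colour and no original colour. These amounts have a narrow evidence base, and a new preparation or locus is best checked at 0.5, 1, 2 and 5 ng.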